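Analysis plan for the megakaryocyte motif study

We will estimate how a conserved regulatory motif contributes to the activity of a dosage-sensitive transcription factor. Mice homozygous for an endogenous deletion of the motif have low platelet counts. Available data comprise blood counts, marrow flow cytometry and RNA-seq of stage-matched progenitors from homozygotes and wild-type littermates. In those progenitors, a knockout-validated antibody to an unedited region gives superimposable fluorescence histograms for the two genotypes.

We will take homozygotes versus wild-type littermates as the primary contrast, on the basis of their measured protein. That contrast can understate a defect when deletion drives a factor to two or three times its normal level, in which case placing the allele over a null gives a fairer test. Here the overlapping histograms show that dosage is already matched, so no further breeding is planned. We will estimate genotype effects on platelet counts and gene expression, treating each mouse as a replicate, and report them as effects of motif loss at normal abundance.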